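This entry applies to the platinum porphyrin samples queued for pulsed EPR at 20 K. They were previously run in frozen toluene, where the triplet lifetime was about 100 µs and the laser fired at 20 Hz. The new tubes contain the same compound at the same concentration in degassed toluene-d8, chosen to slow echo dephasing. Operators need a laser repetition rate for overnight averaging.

Most people would start by keeping the laser at 20 Hz, and here that is correct.

1. Convert the lifetime to a rate, because decay channels add as rates. A lifetime of 100 µs corresponds to 10,000 s⁻¹.

2. Compare this with what the solvent might contribute. Deuterating a glass can remove roughly 1 s⁻¹, even around a chromophore without hydrogens. That calls for slower flashing and a new lifetime measurement when the total is only a few per second. Here it amounts to about 0.01%, so the existing lifetime is adequate for planning.

3. Check that triplets clear between flashes, since leftovers alter the next signal. For a tolerated surviving fraction r, use f ≤ 1/[τ ln(1/r)]. With r = 0.01, the ceiling is about 2 kHz, a hundred times our setting.

4. Run overnight at 20 Hz, because slowing down for the isotope change would only cost scans. Log the solvent and temperature as usual so that later users can match the conditions.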